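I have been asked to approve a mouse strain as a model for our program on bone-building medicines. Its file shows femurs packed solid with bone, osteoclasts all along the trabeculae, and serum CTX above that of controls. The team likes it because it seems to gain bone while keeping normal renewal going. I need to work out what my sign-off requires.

A quick approval could mistake failed resorption for bone building. CTX can be more than doubled when osteoclasts hardly dig, and I can't rescue it by dividing by TRAcP 5b, whose secretion may fail for the same reason.

I'll require a pit assay for this and any similar candidate. Solid femurs mean using spleen precursors from both genotypes, grown on bone with M-CSF and RANKL. I'll set a margin from wild-type scatter first, then compare pit area per osteoclast. If the mutant/control confidence interval lies beneath it, resorption is defective and I won't sign.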